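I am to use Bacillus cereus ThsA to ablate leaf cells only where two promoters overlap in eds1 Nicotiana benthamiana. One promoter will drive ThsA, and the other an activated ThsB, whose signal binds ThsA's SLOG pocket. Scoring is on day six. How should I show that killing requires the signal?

I could spoil the pocket, but that assumes the part has one job. Where it has two, both may go. A bacterial small RNA can use the same bases to grip two sites on a messenger, so mutating it to break one contact also breaks the other.

ThsA's sensor apparently doubles as a brake. Overexpressed in these leaves, the pocket mutant R371A kills without ThsB in about five days, and other pocket substitutions raise activity too. I could mistake a sound switch for a leaky one.

Any pocket mutant therefore counts as potentially autoactive until I have compared it with unstimulated wild type here. I'll keep ThsA intact and mutate ThsB's catalytic glutamate instead, adding ThsA N112A as the enzyme-dead control and measuring NAD+ at 40 hours.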